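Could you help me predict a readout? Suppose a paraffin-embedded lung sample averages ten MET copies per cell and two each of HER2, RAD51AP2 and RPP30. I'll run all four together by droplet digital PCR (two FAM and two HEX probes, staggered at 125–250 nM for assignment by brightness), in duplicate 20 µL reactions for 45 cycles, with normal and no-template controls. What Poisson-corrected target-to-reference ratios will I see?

Let's begin with the arithmetic. Poisson correction recovers each target's concentration from its negative droplets, so against a two-copy reference we expect ten over two for MET and two over two for the others.

Could sharing two dyes distort that? Each channel has four possible levels: empty, dim, bright and both targets together. Abundant MET could compete with another assay in shared droplets and lower its brightness, but we only need to classify the droplet correctly, and 45 cycles helps weaker reactions reach their endpoint. To make a normal gene look doubled, we would have to lose about half the reference counts or misassign a comparable number. That would take badly merged clusters, visible on the two-dimensional plot and against the normal control. With staggered probes and double-positive droplets counted for both targets, errors should be far smaller.

Paraffin processing also fragments DNA, causing some intermediate droplets and favouring shorter amplicons. With short, similarly sized amplicons, most of the loss cancels in the ratio, and the remainder might roughly be ten or twenty percent, nowhere near fivefold. Fragmentation also helps separate tandem MET copies into different droplets.

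So, at a loading that leaves plenty of MET-negative droplets, we should see MET/RPP30 at about 5, with HER2/RPP30 and RAD51AP2/RPP30 each at about 1. Using RAD51AP2 or the mean of both references gives the same answer. The normal control should read about 1 throughout, and the no-template control should be essentially empty.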